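Cells creeping out of heart tissue in serum-free dishes can clump or retreat after an enzymatic harvest. The tissue looks spent, but the enzyme has probably taken the dish's adhesive coating along with the cells.

I also read that precipitating and unfolding proteins to hasten mitochondrial import can hinder strongly targeted ones, probably by stripping off helpers acquired from the cell extract. Both useful steps seem to remove something needed later.

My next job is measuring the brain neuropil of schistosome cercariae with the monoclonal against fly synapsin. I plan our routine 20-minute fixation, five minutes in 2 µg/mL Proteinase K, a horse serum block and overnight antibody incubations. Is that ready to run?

I too have an indiscriminate treatment upstream of a step that needs intact protein. It won't confine itself to the obstacle I want removed. My antibody needs its epitope as those cells need their coating and those proteins their helpers, so I could underestimate the neuropil or miss it entirely.

Proteinase K does impair this stain, probably by digesting the epitope. Bright flame cells wouldn't reassure me, since they keep their tubulin labeling even when nerves lose theirs.

A dish can be recoated, but I can't replace an epitope, so the plan must change. I'll fix for 2 hours in 4% formaldehyde, rinse, and give 20 minutes in 1% SDS in PBS, omitting the protease.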